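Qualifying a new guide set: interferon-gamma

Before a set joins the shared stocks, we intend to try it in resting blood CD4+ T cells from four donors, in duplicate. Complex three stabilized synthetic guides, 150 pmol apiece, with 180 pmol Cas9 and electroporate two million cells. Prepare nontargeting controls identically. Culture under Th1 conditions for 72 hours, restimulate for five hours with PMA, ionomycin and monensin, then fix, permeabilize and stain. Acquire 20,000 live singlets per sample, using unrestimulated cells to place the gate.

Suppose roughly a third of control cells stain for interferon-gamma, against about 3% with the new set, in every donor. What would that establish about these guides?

It would establish that the set reliably removes detectable interferon-gamma production from primary CD4+ T cells under these conditions, and it can join the shared stocks. A fall from about 33% to 3% is a reduction of roughly 90% in producing cells.

The controls undergo the same electroporation and culture, so handling cannot explain the difference. Their response shows that restimulation and staining worked, and gating on live singlets excludes dead cells. With 20,000 events, the comparison is about 6,600 positive cells against 600, far beyond counting error, and it holds in four donors.

Interferon-gamma reinforces Th1 differentiation, so could losing that feedback make weak editing look strong? It would have to account for most of the drop. However, Th1 conditions supply interleukin-12, which drives the program directly, and blood CD4+ cells include memory cells already able to make the cytokine. Weak editing would also leave plenty of secreting cells in the well. Record the set as passing, with about 90% loss of interferon-gamma-positive cells when the three guides are used together.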